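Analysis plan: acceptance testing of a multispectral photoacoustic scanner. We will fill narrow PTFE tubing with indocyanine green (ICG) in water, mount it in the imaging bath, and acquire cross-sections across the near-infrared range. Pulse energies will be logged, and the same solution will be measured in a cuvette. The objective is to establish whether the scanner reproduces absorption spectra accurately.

Agreement between the two ICG curves will not be the acceptance criterion. Aqueous ICG adsorbs to PTFE and apparently aggregates there, so an accurate scanner can report a peak roughly 20 nm redder, with more nearly equal bands.

1. We will scan copper sulfate, nickel sulfate and water alongside the dye, in identical tubes under comparable illumination. Both sulfates will be matched to the dye's peak absorbance and measured in cuvettes.
2. Cross-sections will be inspected first. An ICG ring beside filled sulfate discs indicates adsorption. Rings in every absorber suggest detector bandwidth or reconstruction.
3. Each whole tube, including its wall, will be averaged and background-subtracted to give S(λ).
4. We will calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance.
5. Acceptance will depend on calibrated nickel matching its cuvette spectrum, since copper matches by construction.

If only ICG disagrees, we will investigate the dye and tubing and leave the wavelength axis unchanged. The 20 nm estimate rests on limited evidence and will not serve as a correction.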